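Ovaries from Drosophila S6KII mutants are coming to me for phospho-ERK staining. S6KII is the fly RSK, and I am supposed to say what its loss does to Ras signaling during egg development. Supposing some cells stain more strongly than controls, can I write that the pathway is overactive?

Brightness wouldn't justify that. Losing worm RSK adds gonad-loop phospho-ERK while suppressing activated Ras's small oocytes (25 °C) and enlarging weak-ERK oocytes (20 °C). The protein could be both feedback inhibitor and effector, or could control growth in parallel. Worm lip-1 offers no guide, with labs reporting opposite effects.

Flies may differ, so I'll test them. I'll score staining by stage and cell type, cross S6KII into activated Ras and weak rolled (ERK) backgrounds, and compare eggs with the singles at two temperatures. If the results conflict, my conclusion about eggs will follow the crosses.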